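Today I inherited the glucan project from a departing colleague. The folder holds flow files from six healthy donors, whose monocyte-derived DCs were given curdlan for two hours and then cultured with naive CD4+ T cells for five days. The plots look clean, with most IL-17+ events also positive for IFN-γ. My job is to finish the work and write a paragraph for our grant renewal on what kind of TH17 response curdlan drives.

The two-hour interval worries me most. DCs take many hours to activate TGF-β after sensing curdlan, so these T cells probably met them before the signal that limits IFN-γ was available. A five-day culture doesn't undo that start, and six matching donors only show that the schedule gives a reproducible answer.

I need 48 h priming beside a short arm, using the same donors and unstimulated controls. I'll keep two hours for the short arm so that it connects to the old files. Duplicate short-primed wells will get 20 ng/ml active TGF-β1, and duplicate long-primed wells will get 5 µg/ml TGF-β receptor II antibody. I can't assume 48 h is ideal here, so I'll also sample for a TGF-β reporter assay along the way and whenever T cells go in.

I'll record overall IL-17+ frequency and double positives as a proportion of it. If waiting or supplementing makes co-producers a minority, and blockade brings them back, the old plots reflect missing active TGF-β.

For now, the grant can only say that two-hour-primed DCs favored co-producers, possibly because TGF-β activation had not begun.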